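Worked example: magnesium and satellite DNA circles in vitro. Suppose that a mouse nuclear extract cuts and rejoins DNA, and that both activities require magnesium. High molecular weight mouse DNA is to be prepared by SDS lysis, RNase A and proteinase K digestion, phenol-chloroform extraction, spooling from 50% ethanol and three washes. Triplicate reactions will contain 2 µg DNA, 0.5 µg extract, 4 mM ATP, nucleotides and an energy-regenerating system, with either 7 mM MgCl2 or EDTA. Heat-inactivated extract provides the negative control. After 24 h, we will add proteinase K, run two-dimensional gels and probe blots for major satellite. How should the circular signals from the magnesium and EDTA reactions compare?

The input is mouse genomic DNA, and mouse cells already contain satellite circles. Could some remain caught in the long DNA and be freed when the extract cuts it? Release would also need magnesium and active extract, so it could resemble new circle formation.

For this to account for a strong signal, many circles would have to survive the preparation and then stay hidden during electrophoresis of the controls. Circles make up only a small fraction of cellular satellite DNA to begin with. SDS, proteinase K and phenol remove the proteins that could tether them, while spooling and washing favour long fibres over small molecules. Any circles carried along loosely have 24 hours in dilute solution to disperse, and can then migrate into the gel in every reaction, including the controls. Those threaded onto linear DNA can slip off its ends. There is little reason to expect a substantial reservoir that only cutting could release.

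The comparison therefore follows from the enzymes' requirements. With 7 mM MgCl2, the 4 mM ATP binds much of the magnesium, but roughly 2 to 3 mM should remain available, depending on the other nucleotides. The extract can cut the DNA and rejoin the ends of some fragments to form circles. Major satellite is abundant and tandemly repeated, so it supplies plenty of substrate for the probe to detect. EDTA sequesters residual magnesium and prevents both cutting and joining.

**The magnesium reactions should give a clearly stronger circular signal.** It should appear as an arc of relaxed circles of varied sizes, separate from the linear DNA arc. The EDTA reactions should show little or no circular arc, much like the heat-inactivated control, which sets the background from the input. Signal above that background indicates magnesium-dependent circle formation by the extract.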